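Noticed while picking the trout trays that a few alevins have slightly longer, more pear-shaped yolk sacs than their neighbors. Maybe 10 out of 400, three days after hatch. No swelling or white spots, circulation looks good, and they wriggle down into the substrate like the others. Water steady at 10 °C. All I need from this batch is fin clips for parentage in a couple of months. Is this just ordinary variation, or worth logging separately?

That sounds like ordinary variation, and I wouldn't track them separately. Yolk sacs differ in shape and normally become more elongated after hatching, so a few being slightly ahead of their neighbors is unsurprising. Good circulation, normal burrowing and no swelling are the signs that matter, and sac shape has no bearing on a parentage assignment.

A line on the tray sheet, such as "about 10 of 400 with slightly elongated sacs at day 3, otherwise normal," is plenty. Leave them with the rest and carry on picking as usual. I would only look again if you see fluid building up around the yolk, a sac pinching into two parts, white patches or rising losses, in which case check flow, oxygen and ammonia first.

At 10 °C they should be feeding well before you sample. When you get to the clips:

- Take a piece of caudal fin about 2 mm across under anesthesia, waiting a few weeks if the fry still seem too small to handle comfortably.
- Put each clip in its own labeled tube of 95% ethanol, and clean the tools between fish.
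- Sample at random across the trays, since size can differ among families.

If you don't already have tissue from the candidate parents, collect it while they are still available.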